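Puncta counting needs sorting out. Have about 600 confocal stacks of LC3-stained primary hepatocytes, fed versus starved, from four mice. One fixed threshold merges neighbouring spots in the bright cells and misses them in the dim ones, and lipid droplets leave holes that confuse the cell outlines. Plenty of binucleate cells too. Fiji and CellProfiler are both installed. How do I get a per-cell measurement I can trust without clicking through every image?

I'd batch this in CellProfiler, detecting spots by local contrast.

1. Make projections of equal depth in Fiji, or work in 3D if spots overlap axially.
2. Segment cells from smoothed cytoplasmic signal, closing and filling droplet holes. Group nuclei that nearly touch before seeding so binucleate cells stay whole. If outlines remain poor, use Cellpose.
3. Enhance speckles at punctum size, apply a per-cell Robust Background threshold with a minimum floor, and declump by intensity.
4. Assign spots with RelateObjects and export counts per cell and per droplet-free cytoplasmic area, since binucleate cells are larger.
5. Check against about 20 blindly hand-counted images spanning mice, conditions and brightness, then freeze the settings and skim saved overlays.

Compare fed and starved using per-mouse means, because your n is four.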